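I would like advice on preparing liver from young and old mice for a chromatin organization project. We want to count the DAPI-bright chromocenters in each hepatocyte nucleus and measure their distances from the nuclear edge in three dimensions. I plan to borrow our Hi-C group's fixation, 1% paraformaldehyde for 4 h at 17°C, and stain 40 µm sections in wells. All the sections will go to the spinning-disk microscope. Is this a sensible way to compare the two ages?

Most people would start with thick sections and take optical slices through them, and here that instinct is sound.

Your Hi-C colleagues have reason to cut at 8–10 µm, because restriction digestion in free-floating fixed liver works poorly once sections exceed roughly 10 µm. Sharing their fixation does not commit you to their thickness. Every one of your sections is for imaging, so no restriction enzyme has to work in it. Moreover, a 10 µm section leaves most nuclei incomplete. You would miss the chromocenters in the removed portion and could mistake a cut face for the nuclear edge.

Fix small blocks as proposed, quench with glycine, and section on a vibratome in cold PBS. Stain both age groups together, and acquire closely spaced planes through the tissue. Score only nuclei that are fully enclosed, and record each one's volume alongside its count and distances. Summarize the measurements by mouse before comparing ages.

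Keep the 40 µm setting, because it gives you the intact nuclei that your question requires.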